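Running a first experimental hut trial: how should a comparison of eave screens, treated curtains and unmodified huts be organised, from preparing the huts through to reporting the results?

Use a Latin square with three identical huts, or six if possible, and removable screens and curtains so treatments can rotate. Site them near breeding habitat, fit exit traps, white floor sheets and ant moats, and collect for a week untreated to check attractiveness. Test recovery with released mosquitoes and scavenging with dead ones.

Obtain ethical approval and sleepers' consent, arrange malaria prophylaxis and care, and test local insecticide susceptibility. Choose one primary outcome, probably females entering per night, and use baseline catches to simulate the nights needed.

Give every sleeper an untreated net. Rotate sleepers nightly and treatments weekly, with six collection nights and a day for cleaning and airing. One rotation takes three weeks, and I'd budget for at least two or three. Keep curtains on their own frames, off the walls, to limit contamination.

Each dawn, collect separately from net, room and traps, recording species, feeding status and whether alive. Hold survivors on sugar for 24-hour mortality, or 72 for slow insecticides.

Analyse counts with negative binomial models and proportions with binomial ones, accounting for hut, sleeper and night. Report raw totals, control mortality and effects with confidence intervals. Include fed females per night, since percentages alone hide the benefit of keeping mosquitoes out. Restricting the eaves may also raise the percentage in exit traps simply because fewer are found in the room. This may not hold in every setup, so check your trap and room counts per night before concluding that screens divert mosquitoes into the traps.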